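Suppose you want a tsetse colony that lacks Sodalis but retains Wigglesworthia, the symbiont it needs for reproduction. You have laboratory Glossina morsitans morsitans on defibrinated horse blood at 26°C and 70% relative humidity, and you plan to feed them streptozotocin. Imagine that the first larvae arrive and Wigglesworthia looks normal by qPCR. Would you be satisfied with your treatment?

Those readings arise from bacterial genomes being present and from a first pregnancy reaching term. Neither requires the ovaries to keep working. At 2.5–20 µg/ml, streptozotocin can give you both readings, yet the ovaries waste away and no second larva comes. At 0.5 µg/ml, given continuously, mothers keep breeding and you obtain offspring without Sodalis. So put 0.5 µg/ml in every meal, look for clearance in the young, and judge fertility by counting larvae per surviving female, against untreated controls, through at least the second cycle.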